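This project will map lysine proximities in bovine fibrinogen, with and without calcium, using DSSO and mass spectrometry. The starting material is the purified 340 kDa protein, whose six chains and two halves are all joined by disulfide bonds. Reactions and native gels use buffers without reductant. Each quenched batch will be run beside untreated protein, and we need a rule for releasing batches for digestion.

Batch release will rest on the native gel. Size-exclusion confirmation is needed when subcomplexes are held by weak noncovalent contacts, which DSSO may leave unbridged and liable to separate during electrophoresis despite persisting in solution. Fibrinogen's halves are covalently connected, so migration cannot pull them apart.

We will therefore digest batches that retain one main band comparable to the control, allowing for a modest shift from lysine modification. Substantial fragment bands or aggregates will be taken as real defects, and those batches will be remade without further testing.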